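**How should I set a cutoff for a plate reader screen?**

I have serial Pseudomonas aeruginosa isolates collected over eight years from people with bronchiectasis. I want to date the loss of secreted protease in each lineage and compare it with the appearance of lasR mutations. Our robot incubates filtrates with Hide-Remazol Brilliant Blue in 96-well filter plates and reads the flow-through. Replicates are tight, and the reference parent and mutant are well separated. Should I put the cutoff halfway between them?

Change the substrate before choosing a cutoff. Some lasR mutants digest hide powder normally despite losing most of their activity against casein and elastin. This can happen even when the reference pair separates well, and automation does not correct it. You could date a loss years late or miss it entirely.

1. Grow replicate cultures identically, for example for 24 hours. Dilute the filtrates with medium to a common harvest OD600 equivalent, and thaw each aliquot only once.
2. Include sterile medium, filtrate heated at 95°C for 10 minutes, and matched parent and lasR mutant controls, ideally including clinical backgrounds.
3. For casein, put 30 µL of filtrate on a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, record the clearing diameter minus 6 mm. This reflects several LasR-regulated enzymes.
4. For elastin, which mainly reports LasB, start with 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris with 1 mM CaCl₂ at pH 7.5. Shake at 37°C for 6–18 hours, centrifuge, and transfer the supernatant to your reader for blank-corrected A495.
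5. Use wild-type dilutions in both assays to find the usable range and calculate relative activity. Zone size is not proportional to enzyme concentration.
6. With the isolates' genotypes concealed, put each cutoff in the gap between proficient and deficient controls, allowing for scatter. There is no universal value.
7. Call an isolate intact if it retains both activities and reduced if both are low, regardless of its hide signal. Repeat borderline or split results, and report persistent splits by substrate.
8. Where genotype disagrees, check for metallic colony sheen and low 3-oxo-C12-homoserine lactone, which support LasR deficiency. Keep confirmed disagreements in your timeline.

The evidence covers few backgrounds in one medium, and even these assays may miss some mutants. Comparing the new calls with your robot's readings will show how hide powder performs in your lineages.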